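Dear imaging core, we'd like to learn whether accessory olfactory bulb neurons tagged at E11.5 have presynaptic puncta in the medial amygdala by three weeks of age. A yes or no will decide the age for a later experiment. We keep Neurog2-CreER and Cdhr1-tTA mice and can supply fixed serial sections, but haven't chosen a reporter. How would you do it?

Any reporter adds a hurdle between capturing a cell and seeing it, and cells that miss that hurdle look uncaptured. Colony counts can miss fungal cell fusion in a comparable way, probably because some fused cells never grow. The usual choice for terminals, TRE-tdTomato-sypGFP, has such a gap: it barely shows main bulb mitral cells, so early inductions look purely accessory.

That will probably happen in your sections, but it misleads only someone asking which other cells were tagged. You are asking whether accessory terminals are present, and this reporter labels accessory neurons brightly. Unseen mitral axons cannot change that answer.

Go ahead with that one line. We'll follow red axons from the accessory bulb into the medial amygdala and look for green puncta along them.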